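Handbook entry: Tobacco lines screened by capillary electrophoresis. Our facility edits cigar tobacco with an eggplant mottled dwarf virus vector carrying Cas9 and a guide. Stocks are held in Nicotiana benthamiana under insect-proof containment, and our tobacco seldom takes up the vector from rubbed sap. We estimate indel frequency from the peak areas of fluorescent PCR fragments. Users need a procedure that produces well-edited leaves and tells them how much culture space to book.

Indel signal on any instrument reflects how much of the leaf the vector reached, and tobacco seems to be reached most fully as a rootstock.

1. Graft healthy N. benthamiana onto tobacco. This gives roughly triple the editing of a tobacco scion, although phloem flow toward shoots suggests otherwise. Support is limited, so include some reversed grafts with a new cultivar.
2. Keep several tobacco leaves and their buds, because the side shoots supply your harvest.
3. Heal for seven days at 27°C and 80% humidity under continuous light, so the union forms before infection.
4. Move plants to 25°C with 16-hour days and inoculate two scion leaves, since N. benthamiana is easily infected.
5. Sample young symptomatic tobacco leaves about five weeks later, allowing time for spread. Measure each homeolog and culture the best leaves.
6. Book space for at least the number of edited plants wanted divided by half the leaf indel fraction, because regeneration apparently favors uninfected cells. Six plants from 60% leaves require about 20 shoots, plus spares.
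7. Check genotype and virus separately, because edited plants can remain infected.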